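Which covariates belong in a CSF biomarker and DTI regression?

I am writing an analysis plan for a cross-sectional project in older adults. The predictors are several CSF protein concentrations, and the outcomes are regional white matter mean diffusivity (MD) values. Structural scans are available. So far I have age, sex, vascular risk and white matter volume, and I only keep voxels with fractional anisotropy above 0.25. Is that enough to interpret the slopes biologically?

Best answer: You also need a refit with ventricular volume adjusted for head size. As ventricles expand, proteins may become more dilute, while partial volume with CSF pushes measured MD upward. The resulting negative slope looks like biology and can pass every safeguard you listed.

Define V as the standardized residual from total ventricular volume ~ intracranial volume, and examine its correlations with predictors and outcomes. Prespecify these models on the same participants:

A: MD ~ protein + your covariates

B: MD ~ protein + your covariates + V

Run the pair for every protein and region, because robustness in one does not transfer to another. Publish both protein coefficients with confidence intervals and the attenuation, 1 − bB/bA. Judge the change in size, since significance can disappear through imprecision alone. Repeat after excluding anyone cognitively impaired.

A steady coefficient supports an association independent of ventricular size. A large reduction means the association cannot be disentangled from enlargement. The evidence behind this check is thin, and enlargement partly reflects true tissue loss, so neither outcome establishes a mechanism.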